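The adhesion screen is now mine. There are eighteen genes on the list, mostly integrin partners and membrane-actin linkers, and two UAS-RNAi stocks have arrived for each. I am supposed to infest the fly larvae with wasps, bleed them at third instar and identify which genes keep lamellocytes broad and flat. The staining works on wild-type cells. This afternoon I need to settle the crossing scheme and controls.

The usual choice would be a lamellocyte marker driver such as atilla-Gal4, but it starts only during differentiation. With cells forming in about two days, stable adhesion proteins could outlast my experiment. The familiar WAVE or Arp2/3 control would tell me nothing, since lamellocytes keep their shape without them.

I'll use Tep4-Gal4 with UAS-Lifeact-GFP at 25°C. It is thought of as a prohemocyte driver, yet it is stronger than atilla-Gal4 in lamellocytes themselves. Each batch will include luciferase RNAi and frl RNAi, which should turn the cells stellate. Rac2 or Cdc42 would also serve.

After an hour's spreading on concanavalin A, I'll fix, stain with phalloidin and anti-Atilla, and score area and circularity (4π × area / perimeter²).

The early start ought to help, though that benefit hasn't been tested separately. Where antibodies exist, I'll therefore look for depleted lamellocytes beside plasmatocytes that still stain. Atilla and GFP levels should hold steady. If lamellocyte counts drop, I'll repeat that cross with a later driver.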